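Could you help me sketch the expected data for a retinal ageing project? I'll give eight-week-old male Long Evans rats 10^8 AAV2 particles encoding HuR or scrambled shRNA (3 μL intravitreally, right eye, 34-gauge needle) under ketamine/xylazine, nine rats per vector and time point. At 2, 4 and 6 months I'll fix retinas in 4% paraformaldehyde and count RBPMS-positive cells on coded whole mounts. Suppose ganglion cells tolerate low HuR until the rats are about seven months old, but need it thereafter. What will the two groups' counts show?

Let's draw two time axes, one for time since injection and one for age. We inject at about two months old, so our harvests fall at roughly four, six and eight months of age. AAV2 expression builds over a few weeks and persists in these nondividing cells. HuR should therefore be low in transduced cells at all three harvests, but only the last falls after the requirement begins. That leaves about a month for cells to die and lose RBPMS staining, enough for loss to appear, though perhaps not to finish.

Could the injection, vector or prolonged hairpin expression kill cells anyway? Hairpins at high levels can overload microRNA processing, but 10^8 particles is a low dose, and 3 μL through a fine needle is routine for a rat eye. Our scrambled group shares these exposures. Toxicity would have to remove much of the transduced population to hide the HuR effect, which is unlikely here.

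The low dose does raise the question of coverage. With roughly 100,000 ganglion cells, we supply about a thousand particles per cell before losses in the vitreous and at the inner limiting membrane. AAV2 targets these cells well, but we should expect partial, uneven transduction. Purely as an illustration, if we silence HuR in 40% of cells and half of those die, the total count falls by 20%. This limits the size of the gap without changing its timing, so it is worth checking coverage and sampling matched retinal regions.

We can sketch the two groups overlapping at 2 and 4 months after injection, then separating at 6 months, with fewer RBPMS-positive cells in the HuR group. The scrambled line should stay about level, since eight-month-old rats have little age-related loss. We should draw the final drop as partial, and greatest where transduction was best.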